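A hasty reader would call some cancer cell lines resistant to an inhibitor of the enzyme MTAP, since they grow normally at six days while a sensitive line falters. Yet they respond strongly by day twelve, possibly after extra enzyme stops protecting them.

Morpholinos, molecules that alter RNA splicing, can likewise seem ineffective in lab-grown retina when measured within days, as in flat cultures. Their effect builds for weeks, perhaps partly through slow entry. Both verdicts come from a clock set by faster material.

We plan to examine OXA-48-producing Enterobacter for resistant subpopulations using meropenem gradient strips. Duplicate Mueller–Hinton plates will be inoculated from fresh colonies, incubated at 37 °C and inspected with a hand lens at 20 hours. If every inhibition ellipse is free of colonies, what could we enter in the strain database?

Only "undetermined". The lawn sets this clock, like the sensitive line or flat culture, and slower survivors within the ellipse could be written off. Around meropenem disks, OXA-48-like producers can show nothing at 20 hours and colonies by 40. Strips may behave similarly, which needs checking:

1. Include a susceptible strain, and plate each isolate with a disk of 10 µg meropenem plus 5 µg avibactam.
2. Read inhibitory concentrations at the standard time, photograph, and reincubate everything to 40 hours.
3. Look for clear control and combination zones, which argue against drug decay alone. Repeat if the susceptible control's ellipse contains growth.
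4. Enter same-species colonies as positive, and ellipses still empty as "screen-negative at 40 hours".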